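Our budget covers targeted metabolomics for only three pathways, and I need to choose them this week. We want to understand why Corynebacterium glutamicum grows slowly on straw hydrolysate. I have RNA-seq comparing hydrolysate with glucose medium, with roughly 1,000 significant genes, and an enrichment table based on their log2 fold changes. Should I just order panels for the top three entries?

Rebuild the table before spending anything. Its leaders may simply contain genes with high transcriptional plasticity (TP), meaning they vary widely across conditions. Many metabolic genes have narrow ranges, so the pathways you most need could be missing.

See whether you can assemble several hundred C. glutamicum transcriptomes from diverse conditions, as the correction depends on that. After quality filtering and TMM normalization, regress each gene's standard deviation of log2(RPKM + 1) on its mean (LOESS, span 0.7, degree 1). Set TP to residual plus average prediction.

Provided |LFC| climbs with TP, split your significant genes by sign and regress log10|LFC| on log10(TP) within each half (span 0.5, degree 1). Feed sign(LFC) × (10^e + 10^m) into preranked enrichment, where e denotes the residual and m the half's average prediction.

At adjusted P < 0.1, mark pathways as gained, lost, or consistent relative to the same genes' raw fold changes. Choose panels from the strongest consistent and gained pathways. Lost ones respond no more than their plasticity predicts. Evidence linking gained pathways to metabolite changes is slim, so your panels will be the real check.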